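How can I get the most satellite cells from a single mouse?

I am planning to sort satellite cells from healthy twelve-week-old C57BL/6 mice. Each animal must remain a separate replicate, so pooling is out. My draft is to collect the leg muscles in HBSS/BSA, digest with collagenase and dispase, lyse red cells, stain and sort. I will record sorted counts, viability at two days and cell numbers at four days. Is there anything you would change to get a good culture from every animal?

The biggest improvement is to add SB202190 and SP600125 from the moment you collect the muscle. Satellite cells turn on the stress kinases p38 and JNK within 40 minutes of dissociation. Isolating them with these two inhibitors gives you more cells, better survival and more expansion. With your draft, the share dividing by 48 hours would be around half of what you could get.

Call 10 µM SB202190 plus 2.5 µM SP600125 "1×", and work as follows.

1. Drop the dissected muscles into HBSS/BSA with 0.1× inhibitors.
2. Mince them and start a 37 °C digest containing collagenase A at 2 mg/mL, dispase II at 3 mg/mL and 1× inhibitors.
3. Twenty minutes in, let the chunks sink. Pipette 1 mL of the upper liquid into ice-cold HBSS/BSA with 1× inhibitors.
4. Top up the chunks with 1 mL of fresh digestion mix, including inhibitors. Give them another 20 minutes, then combine that mouse's fractions.
5. Stay at 1× for red cell lysis, antibody staining and the sort. Make all washes 0.1×.
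6. Plate in your growth medium without the drugs.

Don't adopt just the timing. The short digest and midway transfer are a workable routine, but neither has been shown to increase yield or function on its own. Don't settle for one drug either, as it takes both to enlarge colonies.

If you examine the fresh cells, you will still find a large early loss of PAX7 protein, and Fos transcripts will be unchanged by the treatment. Neither means that your inhibitors have failed.

The pair probably helps by limiting premature activation and death driven by those kinases, although other targets could account for part of the effect. A different p38 or JNK blocker therefore might not work as well. Buy these exact compounds and include them in every mouse's prep.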